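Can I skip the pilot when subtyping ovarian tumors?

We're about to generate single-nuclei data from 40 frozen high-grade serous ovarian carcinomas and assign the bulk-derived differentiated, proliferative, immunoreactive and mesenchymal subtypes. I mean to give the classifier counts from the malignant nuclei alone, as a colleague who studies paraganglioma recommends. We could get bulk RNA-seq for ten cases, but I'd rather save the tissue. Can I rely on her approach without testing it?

No. In pheochromocytoma and paraganglioma, a sum of all nuclei generally clusters with matched bulk, and dropping the normal nuclei restores the match when they pull it away. But labs differ in what they find, and the benefit hasn't been established for ovarian cancer or your classifier. Your immunoreactive and mesenchymal subtypes also depend heavily on immune and stromal expression, which is exactly what you would be throwing out.

To test it, pick out malignant nuclei using markers and inferred copy number, then sum each tumor twice, with and without the other nuclei. Put both sets through the same normalization, platform correction and classifier. Compare each with bulk by subtype call and correlation, and adopt the better match across tumors, or either in a tie.

If the tissue really can't be spared, accept only calls shared by both sums, and flag the rest as uncertain after examining their normal cells and subtype markers. Since you can get ten bulk profiles, sequence them and make your choice from those pairs.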